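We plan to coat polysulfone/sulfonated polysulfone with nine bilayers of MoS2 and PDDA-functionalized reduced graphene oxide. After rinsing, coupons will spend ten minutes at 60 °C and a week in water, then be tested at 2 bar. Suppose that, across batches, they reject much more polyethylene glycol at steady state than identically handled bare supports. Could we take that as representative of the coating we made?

Best answer: Yes. A delay between coating and measuring does invite doubt, because poorly anchored layers can shift and leave a different surface to be tested. Cancer cells can tear a gelatin film, probably by pulling on it, leaving gaps that pass for digestion.

The danger for these membranes is immersing a never-dried coating, which can peel and make rejection read low. Yours will have had ten minutes at 60 °C first. On this support, that prevents visible detachment without dehydrating the pores, and all-nanosheet coatings so treated keep their rejection for one to two weeks.

Your materials and storage time fall within those conditions. Keep the partial drying where it is, run the comparison as planned, and credit the extra rejection to your coating.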